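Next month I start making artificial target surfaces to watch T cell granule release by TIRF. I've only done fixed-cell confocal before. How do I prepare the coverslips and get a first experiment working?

Start with glass coated with anti-CD3 and ICAM-1. Supported lipid bilayers are better when you need mobile ligands and realistic synapse organisation, but are much harder to get working.

Use #1.5H glass-bottom chambers, plasma cleaned if possible. For loose coverslips, sonicate in 2% Hellmanex, rinse thoroughly with ultrapure water and dry. Coat overnight at 4°C with 10 µg/mL anti-CD3 (2C11 for mouse, OKT3 for human) and 2 µg/mL species-matched ICAM-1-Fc in PBS. Wash, block with 1% BSA for 30 minutes and keep wet. Include an ICAM-1-only well as your negative control.

Load activated CD8 cells, around day six to eight, with 50 to 100 nM LysoTracker Red for 30 minutes. Wash into phenol red-free medium containing calcium and HEPES.

Warm the microscope to 37°C well beforehand. Use a 100x TIRF objective with focus lock, and set the angle on a spare well until floating cells disappear. Add about 100,000 cells per well of an eight-well chamber and record as they land, at 10 frames per second for 10 minutes with minimal laser power.

Aim first to see spreading and granules arriving. Fusion appears as abrupt signal loss, sometimes with a brief flash, but retreating granules also vanish, so confirm with LAMP1-pHluorin, which brightens on fusion. If cells don't spread, try fresh coating and check the temperature.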